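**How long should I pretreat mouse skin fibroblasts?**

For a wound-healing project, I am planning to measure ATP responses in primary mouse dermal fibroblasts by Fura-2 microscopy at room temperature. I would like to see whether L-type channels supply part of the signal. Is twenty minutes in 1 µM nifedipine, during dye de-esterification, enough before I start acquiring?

**Best answer:** Add it on the microscope, where you can watch. Human WI-38 lung fibroblasts show a Fura-2 rise with 1 µM nifedipine alone at 23 °C. Your mouse cells may or may not share that behaviour, and dosing during de-esterification would bury it in the baseline. You could then see false inhibition or overlook the real thing.

Acquire for two minutes, add freshly made drug kept from light, and continue for twenty minutes with your experimental illumination. Do the same with solvent on a sister coverslip, ending each run with ATP as a positive control. Fix any solvent response first.

Also try roughly 50 mM KCl, removing equal NaCl, to look for voltage-operated entry. Treat that as a first attempt in your preparation. Pretreatment is fine if nifedipine leaves the ratio flat and blocks this entry.

If nifedipine raises the ratio, switch to a chemically unrelated L-type blocker. Require it to do nothing alone and to diminish both the KCl and ATP signals before you credit those channels.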